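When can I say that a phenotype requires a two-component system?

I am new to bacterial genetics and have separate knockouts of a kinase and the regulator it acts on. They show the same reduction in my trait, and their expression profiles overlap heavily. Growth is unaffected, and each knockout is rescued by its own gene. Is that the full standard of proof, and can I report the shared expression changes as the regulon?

You need the double knockout for both claims. So far you have studied cells with half a system, and these can behave differently from cells with none. An isolated kinase may phosphorylate unrelated regulators, while an isolated regulator may be stuck on because its kinase normally also removes its phosphate. The resulting defects can look alike. Rescue does not tell you their origin, since it repairs the pairing along with the missing activity. In-frame construction and good growth do not tell you either.

Here is the procedure.

1. Assemble both singles and the double as unmarked, in-frame deletions, leaving no working domains.
2. Complement every mutant with whatever it lacks, at roughly natural levels. Include the wild type and each mutant carrying empty vector.
3. Choose the smallest defect you consider meaningful, then measure everything side by side. Compare the double directly with the wild type and with each single.
4. Read the answer from the double. If it is impaired and the two genes together rescue it, normal levels of the trait require the system. If its confidence interval excludes your chosen defect, the system is dispensable under those conditions, however bad the singles look. A large p-value is not enough to call it normal.
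5. If the double is normal, introduce the kinase alone and the regulator alone. A returning defect implicates the solitary protein, and a version that cannot be phosphorylated tests whether phosphotransfer matters. Also check whether the remaining partner or flanking genes are abnormally expressed.
6. Take your candidate regulon from the differences between the double and the wild type. Even changes shared by both singles may be side effects if the double lacks them.

This advice rests on sparse evidence in which cross-talk was not demonstrated and construction effects remain possible. A normal double also cannot rule out redundancy or a function in another environment. You may skip it if you only want to describe what losing one gene does.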